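Checks that have a weakness in common can agree on a false answer. Take the gut parasite Giardia. Two PCR assays on a cat's faeces can both report an animal-adapted type while overlooking a second type that can infect people. Both assays probably favour the same member of the mixture.

Or take a protein made of coiled helices. Its crystal structure and a computer prediction can both show an extended pair of chains, although in solution the chains double back. Both methods probably settle on the same wrong packing. In each case, we need a measurement that would fail differently.

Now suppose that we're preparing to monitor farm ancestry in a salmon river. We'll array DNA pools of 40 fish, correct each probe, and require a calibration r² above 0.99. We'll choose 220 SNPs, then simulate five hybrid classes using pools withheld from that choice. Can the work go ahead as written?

Notice that the test data are made just as the training data are. Withholding samples cannot expose an error that belongs to the method. Our two sets of pools correspond to the two PCRs, each liable to overlook a minority. As with the protein, agreement tells us little until we look another way.

The direction is something you have to know: array pools can inflate Fst, despite correction and that impressive correlation, possibly because rare shared alleles register as absent. We would promise better hybrid detection than we could deliver.

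So amend the plan. Genotype some fish both ways, ideally ones unused in calibration, and measure the excess Fst against a fixed comparison population. Change pooled zeros to 0.025 and ones to 0.975. For every pooled frequency f, sample Beta(kf, k(1 − f)), beginning with k = 200, and accept the first value closer to the opposite population. Decrease k until panel Fst has lost at least that excess, and then simulate your hybrids.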